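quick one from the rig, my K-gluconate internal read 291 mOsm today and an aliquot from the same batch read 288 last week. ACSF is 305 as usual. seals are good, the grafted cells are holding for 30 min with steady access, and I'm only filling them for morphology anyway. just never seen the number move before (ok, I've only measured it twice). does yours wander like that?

A 3 mOsm wander is normal. It's about 1%, which is within ordinary day-to-day variation from the osmometer and sample handling. Both readings sit comfortably below your 305 ACSF, and good seals with 30 minutes of steady access say the cells are happy, so keep using the batch.

I'd only look into it if it moved by 10 or so, or kept climbing, in which case read the 290 standard and a freshly thawed aliquot. Mix aliquots well after thawing, keep them capped at the rig, and carry on with your fills.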